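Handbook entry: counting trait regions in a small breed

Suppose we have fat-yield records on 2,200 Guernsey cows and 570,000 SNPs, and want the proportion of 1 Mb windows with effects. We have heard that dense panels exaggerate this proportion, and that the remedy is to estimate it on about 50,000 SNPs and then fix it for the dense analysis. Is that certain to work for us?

No, although it is the best first attempt. In cattle simulations, a common-variance model turns a true tenth into nearly all windows at about 150 SNPs per record, and gets it right near twelve. Our thinned panel would still have about 23, so the exaggeration could persist.

1. Simulate a few traits resembling fat yield, with known proportions, on exactly these 2,200 cows. Using more animals would flatter the check.

2. Select 50,000 evenly spaced SNPs. Within included windows of m SNPs, use inclusion probability 10/m, capped at one, which recovers the proportion better than 2/m. Keep 2/m for full density.

3. Fit both panels with a common variance, because window-specific variances hand back roughly the starting value.

4. Start from 0.04 and 0.4 and score against the truth, since matching chains can both be too high.

5. Estimate directly if the dense panel passes. If only the thinned one passes, fix its estimate at full density, first comparing with true-proportion runs on the simulations. If both fail, publish results under several assumed proportions.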